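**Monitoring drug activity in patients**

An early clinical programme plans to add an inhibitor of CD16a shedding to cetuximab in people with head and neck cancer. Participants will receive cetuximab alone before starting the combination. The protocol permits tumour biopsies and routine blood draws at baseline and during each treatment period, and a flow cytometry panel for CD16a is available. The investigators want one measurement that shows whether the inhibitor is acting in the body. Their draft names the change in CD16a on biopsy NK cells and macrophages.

The primary measurement should be made on blood NK cells. A biopsy is attractive because it samples the place where effector cells meet antibody-coated targets, but surface CD16a there reflects synthesis and internalisation as well as cleavage. Tumour NK cells and macrophages can show lower CD16a under a combination that protects the receptor in blood and restrains tumour growth. Receptor engagement and cytokines such as TGF-β are plausible, unproven explanations. A biopsy endpoint could therefore lead investigators to abandon an active drug.

The procedure is as follows.

1. Collect anticoagulated blood at baseline, on cetuximab alone and on the combination, at matched intervals after dosing.
2. Lyse the red cells and stain promptly in the cold, using a CD16 clone confirmed not to compete with the inhibitor.
3. Gate live CD45⁺CD3⁻CD56⁺ singlets and exclude myeloid cells. Never use CD16 to identify NK cells, because this discards those that have lost it.
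4. Set positivity with a fluorescence-minus-one control and calculate 100 × CD16a⁺ NK cells / all NK cells.
5. Confirm that cetuximab alone lowers this percentage from baseline. Without a loss, there is nothing to rescue. Blood monocytes may show no loss and should not be substituted.
6. Test whether the percentage is higher on the combination than on cetuximab alone, pairing samples within each participant.

If the outcome is unclear, stimulate NK cells with PMA, with and without inhibitor, and check that the drug both preserves surface CD16a and reduces soluble CD16a. Biopsies remain useful for describing the infiltrate, but low staining in them does not establish failure.

The contrast between blood and tumour rests on limited mouse evidence and cannot be assumed to hold in patients. Estimate both the loss and the rescue in the first participants before fixing acceptance limits, and repeat that check for any other partner antibody.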